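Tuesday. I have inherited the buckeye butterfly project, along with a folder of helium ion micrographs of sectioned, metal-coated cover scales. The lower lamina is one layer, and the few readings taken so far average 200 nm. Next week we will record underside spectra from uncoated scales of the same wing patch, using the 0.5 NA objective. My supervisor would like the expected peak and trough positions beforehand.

These spectra arise when light reflected from the two faces of the lamina interferes. For a perfect film in air, maxima satisfy λ = 2nd·cosθ/(m + ½), with index n = 1.56, thickness d, internal angle θ and integer m. Real laminae tend to give that shape displaced 40–80 nm toward the red, so the bare equation would probably give my supervisor the wrong positions.

First I need a sound thickness. At each site I'll tilt until the upper face gives way to the lower, which puts me within about 5° of edge-on. I want twelve or more readings over three cover scales, with ground scales tallied separately.

Next I'll average the ideal spectrum over those readings and the objective's cone. If 200 nm holds, normal incidence gives a peak at 416 nm and a trough at 624 nm. The cone takes off about 2.5%, leaving 406 and 608 nm.

Then comes the largest adjustment, adding 40–80 nm. I'll report a peak around 445–485 nm and a trough around 650–690 nm. If we later fit thickness to the spectra, I should expect 220–225 nm.

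Could better microscopy remove that extra 20–25 nm? Tilt is worth only about 1 nm, and deducting the coating makes the disagreement worse. Raising the index would require an implausible 1.75. The cause remains unknown.

Experience elsewhere is mixed, so I must test this on our equipment. I'll pair sections with spectra at several thicknesses within 90–260 nm, fit one wavelength offset, and try it on specimens I have withheld.

A uniform red shift won't send me back to recut anything. Scattered offsets or a wrong shape would need investigating, and I could look for pigment under index-matched oil. I'll also note that my numbers apply to scale undersides, since stacking and pigments alter the wing's color.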